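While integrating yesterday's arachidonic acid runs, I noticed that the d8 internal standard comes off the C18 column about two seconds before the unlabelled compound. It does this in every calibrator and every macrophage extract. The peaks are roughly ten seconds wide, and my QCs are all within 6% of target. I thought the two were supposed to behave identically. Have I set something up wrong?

No, nothing is wrong. Deuterated compounds usually elute slightly ahead of their unlabelled versions on C18, and two seconds is quite ordinary for eight deuteriums. Bonds to deuterium are effectively a little shorter and less polarisable than bonds to hydrogen, so the labelled molecule is held slightly less strongly. It still tracks arachidonic acid very closely through extraction.

The offset only matters if ion suppression changes sharply between the two peaks. Yours overlap substantially, the shift is the same in calibrators and extracts, and QCs within 6% are comfortably inside the usual 15% limit. I would keep the method and use yesterday's data.

Give each compound its own expected retention time in the processing method, and check that the windows capture both peaks fully. Avoid copying fixed integration boundaries from one to the other, since that can clip an edge. The consistent offset is also a handy identity check if the software ever picks a neighbouring peak.

If your QCs are made in solvent and you haven't yet tested the matrix, spike a pooled macrophage extract with enough arachidonic acid to roughly double its level and run it beside the unspiked pool. Recovering about 85 to 115% of the addition confirms that the d8 is compensating properly.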